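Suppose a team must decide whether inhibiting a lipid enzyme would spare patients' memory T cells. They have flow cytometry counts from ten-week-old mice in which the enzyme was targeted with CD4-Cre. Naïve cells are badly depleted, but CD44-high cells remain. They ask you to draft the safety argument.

Most people would argue that the surviving cells manage without the enzyme, but nobody has shown that they lack it. Suspect first that rare undeleted cells filled the vacancy, turning CD44-high along the way. That can happen even in young animals with normal CD44-high frequencies.

So sort naïve and CD44-high cells, from CD4 and CD8 lineages alike, and amplify the floxed and deleted alleles. If the survivors kept the gene, your finding is that deficient cells cannot persist or compete. To ask about real memory, delete inducibly after the primary response.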